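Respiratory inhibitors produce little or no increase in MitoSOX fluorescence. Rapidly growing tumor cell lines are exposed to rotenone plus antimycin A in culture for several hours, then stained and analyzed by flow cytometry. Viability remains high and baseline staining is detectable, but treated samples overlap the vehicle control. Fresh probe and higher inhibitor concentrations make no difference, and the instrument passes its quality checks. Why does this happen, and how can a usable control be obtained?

The likeliest cause is glycolytic metabolism: glucose sustains ATP during respiratory blockade and probably supplies NADPH for antioxidant defenses. Rinse, then give the inhibitors for 4 to 6 hours in glucose-free medium with dialyzed serum, shortening this if cells die. This can greatly increase the signal, but results vary between labs, so compare vehicle and inhibitors with and without glucose.

Rotenone also limits electron supply to antimycin's superoxide-producing site, while prolonged inhibition depolarizes mitochondria and reduces probe uptake. To avoid both, load 1 to 2.5 µM MitoSOX first, then add 10 µM antimycin alone for 15 to 30 minutes. If the shift remains small, repeat after 24 to 48 hours in glucose-free medium with 10 mM galactose and dialyzed serum.

The simplest fallback is 25 to 50 µM menadione for 30 to 60 minutes, gating on live cells. It redox cycles with little dependence on respiration, confirming that the probe responds, though not that the superoxide is mitochondrial.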